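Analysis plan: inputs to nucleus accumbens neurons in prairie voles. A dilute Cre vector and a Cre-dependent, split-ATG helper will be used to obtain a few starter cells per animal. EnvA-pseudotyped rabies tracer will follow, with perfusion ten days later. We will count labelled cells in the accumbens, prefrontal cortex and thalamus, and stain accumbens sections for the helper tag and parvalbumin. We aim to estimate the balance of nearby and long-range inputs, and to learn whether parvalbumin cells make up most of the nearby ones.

**Rationale.** Tracer-positive, tag-negative accumbens cells will not all be assumed to be presynaptic. Trace TVA expression without Cre permits direct infection near the injection, despite split-ATG design and proper pseudotyping. With few starters, this contribution can be as large as the true local signal. We cannot assume its size in voles and will measure it ourselves.

**Controls.** Several voles will receive helper and tracer without the Cre vector. Batches, doses, coordinates and section sampling will be identical. They too will be perfused at ten days, since shorter survival would understate the background. The local conclusions depend chiefly on this group.

**Counts.** L will denote labelled accumbens cells other than starters, D labelled distant cells, and B labelled accumbens cells in a control. We will compare spatial spread between groups and confirm that controls lack distant labelling. Any distant control labelling will be investigated before we proceed.

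**Primary estimate.** We will calculate (mean L − mean B)/mean D, leaving D unadjusted. An approximate interval will come from bootstrapping voles separately in each group. Ratios will not be log-transformed, because subtraction can yield zero or negative values.

**Sensitivity analysis.** Each animal will be reassessed as (L − Bmax)/D, with Bmax the greatest count in any control. Animals whose L is at most Bmax will be retained, and their local labelling reported as indistinguishable from background.

**Cell type.** For animals above Bmax, the parvalbumin count C will be tested as (C − Bmax)/(L − Bmax). This assigns all background to parvalbumin cells. We will claim a majority only if the fraction still exceeds one half.

**Reporting.** Raw, control and corrected values will appear together. Should the controls be lost, we will present the raw ratio as an upper estimate and make no claim of local dominance. We will note that Bmax is not an absolute limit, that subtraction does not identify individual inputs, and that tracing labels a small, possibly biased subset of them.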